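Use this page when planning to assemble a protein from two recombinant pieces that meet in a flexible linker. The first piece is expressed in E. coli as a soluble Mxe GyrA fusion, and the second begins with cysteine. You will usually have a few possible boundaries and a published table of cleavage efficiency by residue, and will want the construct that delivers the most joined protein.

1. Place Gly immediately before the intein, substituting it if the linker allows. The table's favorites, Lys, Arg and Gln, often hydrolyze during expression at 25–37 °C, making up to about half the material useless. Gly generally loses a tenth or less.
2. Build a second junction too. Gly has a mixed record across labs, and this advice does not cover structured sites or other inteins.
3. Test expression at 25 °C for roughly six hours. On a thiol-free gel, divide intensities by molecular mass and calculate intein/(intein + fusion), which estimates the share already lost. If it is large, change sites or try 18 °C, judging by intact fusion per liter.
4. Keep thiols out during chitin binding to avoid early release. Then incubate in 200 mM MESNA with strongly buffered HEPES, pH 7.4, for a minimum of 12 hours at room temperature. This gives useful recovery even from Gly.
5. Examine the beads and the eluate's mass (+124 Da) to distinguish incomplete cleavage from hydrolysis.
6. Ligate a sample near 1 mM, since dilution slows joining, and check that the altered linker preserves function.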